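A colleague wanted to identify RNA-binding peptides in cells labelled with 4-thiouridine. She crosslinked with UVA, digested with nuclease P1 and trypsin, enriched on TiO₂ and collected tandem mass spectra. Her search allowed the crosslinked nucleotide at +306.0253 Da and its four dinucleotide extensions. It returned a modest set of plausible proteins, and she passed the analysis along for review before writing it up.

In such preparations, the most abundant adduct can be one nucleotide carrying two phosphates, even though P1 produces 5′-monophosphates. None of her five masses covers it, so she may be missing her biggest class of identifications. She should search again with 4-thio-UMP − H₂S + HPO₃ (+385.9916 Da) added and count the matches, as its dominance is not widely established. A parallel sample treated with lambda phosphatase will test the assignment. Persistence of this adduct while ordinary phosphopeptides dwindle points to the extra phosphate being on the nucleotide.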